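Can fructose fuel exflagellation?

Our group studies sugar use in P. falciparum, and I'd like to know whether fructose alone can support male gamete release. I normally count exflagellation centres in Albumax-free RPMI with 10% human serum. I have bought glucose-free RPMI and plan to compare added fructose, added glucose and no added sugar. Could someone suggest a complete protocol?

Your 10% serum is itself a glucose source, contributing about 500 µM. Exflagellation is half-maximal near 100 µM and saturates near 300 µM, so fructose would appear to work even if it did nothing. However, leaving serum out makes exflagellation unreliable even with ample glucose, so a poor fructose result would mean little. Start with 0.1% serum, which supports the response while adding only about 5 µM glucose.

1. Calibrate first. Titrate your serum from 10% through 0.1% to zero, with and without glucose, on at least three independent cultures. Pick a level giving consistently full counts with glucose and none without. The 0.1% figure comes from a single strain, and the helpful serum ingredient is unknown.
2. Assuming 0.1% passes, add 30 µL serum to 30 mL buffered, glucose-free RPMI. Divide it into portions with 11.1 mM glucose, 11.1 mM fructose or no added sugar.
3. Estimate background glucose as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction left after each of n washes. Leaving 5% three times from 11.1 mM adds about 1.4 µM. Check the fructose's purity too, since 1% glucose contamination would add about 110 µM.
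4. Wash mature gametocytes three times at 37°C in their assigned medium, serum included. Keep the timing short and equal, because ATP drops substantially within about 20 minutes without glucose.
5. Activate in the same medium with 100 µM xanthurenic acid at room temperature.
6. Count centres at 20 minutes and normalise to the same culture in glucose and 10% serum. Ignore cells that merely round up, as starved males do that too.
7. Restore glucose at activation to a spare sugar-free aliquot to check for washing damage.

If glucose gives full counts and the sugar-free arm gives none, you can interpret the fructose arm whichever way it turns out.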